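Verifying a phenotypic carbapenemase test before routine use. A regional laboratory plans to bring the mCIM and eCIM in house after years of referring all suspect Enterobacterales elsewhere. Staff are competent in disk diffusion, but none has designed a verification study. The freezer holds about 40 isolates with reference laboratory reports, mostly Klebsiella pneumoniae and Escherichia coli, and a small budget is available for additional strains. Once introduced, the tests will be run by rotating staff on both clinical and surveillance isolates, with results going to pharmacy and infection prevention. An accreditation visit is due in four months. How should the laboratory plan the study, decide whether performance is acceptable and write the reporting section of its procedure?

I would test about 40 characterised isolates against criteria your director approves beforehand, following current CLSI M100. Allow a month for preparation, one for testing and one for training and sign-off, leaving one spare.

1. Choose about 30 producers, split between serine enzymes (KPC, OXA-48-like) and metallo-beta-lactamases (NDM, VIM, IMP), and 10 to 15 non-producers, including carbapenem-resistant AmpC or ESBL strains. Use genotype as the reference. Fill gaps, including Enterobacter and a dual producer, from the CDC and FDA AR Isolate Bank or your reference laboratory.

2. Subculture twice and test blind. Include K. pneumoniae ATCC BAA-1705 (KPC), BAA-1706 (negative) and BAA-2146 (NDM) in each run.

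3. Test five isolates on three days with different operators, and document everyone's competency.

4. Set acceptance criteria, checking your accreditor's requirements. I would require at least 90% positive and negative agreement for each test, 95% reproducibility and no unexplained KPC or NDM misses. Report counts and confidence intervals, count indeterminates as disagreements and assess dual producers separately.

5. Repeat discrepancies and refer persistent ones for PCR, since stored isolates can lose plasmids. Keep the original results.

The reporting section should cover these outcomes:

1. For a clear mCIM zone of 19 mm or more, report "Carbapenemase not detected" and disregard eCIM.

2. For 6 to 15 mm, or 16 to 18 mm with pinpoint colonies, report "Carbapenemase detected". Add "Metallo-beta-lactamase detected" if EDTA increases the zone by at least 5 mm. Otherwise add "Serine carbapenemase detected; a coexisting metallo-beta-lactamase is not excluded". Mark these presumptive until carbapenem MICs and PCR agree, including for surveillance isolates. The heavy inoculum occasionally lets a weak chromosomal serine enzyme inactivate meropenem, and EDTA may mimic enzyme inhibition by suppressing growth.

3. For positives with low MICs or negative PCR, report "Carbapenemase unconfirmed" and maintain precautions pending referral for serine inhibitor testing or sequencing. True metallo-beta-lactamase producers can have low MICs and test ceftazidime-avibactam susceptible, and PCR misses some IMP variants.

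4. For a clear 16 to 18 mm zone, or 19 mm or more with pinpoint colonies, report "Inconclusive", then repeat and refer if unresolved.

Specify who telephones pharmacy and infection prevention, how quickly, and what goes to public health. Restrict eCIM to Enterobacterales, label surveillance results as colonisation screens, and state that a negative mCIM does not override carbapenem resistance.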